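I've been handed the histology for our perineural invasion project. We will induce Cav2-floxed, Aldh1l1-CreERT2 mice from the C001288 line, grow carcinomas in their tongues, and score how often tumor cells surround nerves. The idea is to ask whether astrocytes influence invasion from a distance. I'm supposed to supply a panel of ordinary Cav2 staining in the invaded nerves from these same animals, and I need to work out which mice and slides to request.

The nerves I'm meant to call ordinary come from induced Cre-positive mice. This driver lowers Cav2 in tongue nerves, probably through Schwann cell recombination, so the very structures being invaded may be part of the mechanism. My normal panel has to come from tumor-bearing Cre-negative floxed littermates on the same tamoxifen regimen. I'll request those, outline bundles with an independent marker, and compare Cav2 between genotypes. I'll treat the Cre-positive nerves as affected and ascribe any invasion difference to Aldh1l1-expressing cells collectively, dropping the claim of action from a distance.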